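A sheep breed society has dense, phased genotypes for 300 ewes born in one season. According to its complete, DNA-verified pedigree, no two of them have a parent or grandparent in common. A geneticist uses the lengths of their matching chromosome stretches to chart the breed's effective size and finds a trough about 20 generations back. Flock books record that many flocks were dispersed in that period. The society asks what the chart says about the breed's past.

Two chromosome copies with a common ancestor g generations back are separated by 2g meioses. Each meiosis adds one crossover per 100 cM on average, so segment lengths are roughly exponential, with mean 100/(2g) = 50/g cM.

In a diploid population of effective size N, two lineages merge with probability 1/(2N) per generation. More segments of a given age therefore imply a smaller N at that time. IBDNe fits a history using this relationship.

Immediate relatives can disturb the fit. Their segments, younger than 1.5 generations, can contribute to a false trough near generation 20 despite accurate calling. The fraction surviving a cutoff of u cM is about exp(−gu/50), so raising u retains them while sacrificing older information. Removing them by age helps greatly in simulations, but real ages are seldom known.

These ewes, however, belong to one cohort and share no parents or grandparents, so no pair carries such segments. Keep every ewe and the usual cutoff, and report a contraction supported by the flock books, with confidence intervals. Experience varies among labs and species, so check the pipeline on a simulated sheep history.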